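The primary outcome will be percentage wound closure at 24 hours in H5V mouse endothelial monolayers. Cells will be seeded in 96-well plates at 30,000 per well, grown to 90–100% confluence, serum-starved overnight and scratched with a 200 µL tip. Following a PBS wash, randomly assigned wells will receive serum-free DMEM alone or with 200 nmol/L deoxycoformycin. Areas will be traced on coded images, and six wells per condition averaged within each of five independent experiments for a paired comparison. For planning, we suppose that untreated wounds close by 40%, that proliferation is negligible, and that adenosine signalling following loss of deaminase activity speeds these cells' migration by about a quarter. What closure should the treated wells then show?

A cell at the wound edge experiences overnight starvation, a burst of nucleotides from torn neighbours, a wash and then fresh medium. The wash removes the initial adenosine, but cells continue releasing nucleotides and converting them at their surfaces. Deoxycoformycin binds very tightly, inhibiting surface deaminase within minutes and the intracellular enzyme more gradually. Even a two-hour delay in the response would cost less than one percentage point of closure.

The cell could suffer if deoxyadenosine accumulated as dATP and drained ATP. That requires a substantial deoxyadenosine supply and is chiefly a vulnerability of lymphoid cells. DMEM supplies none, most scratch debris has been washed away, and glucose remains available. Cancelling the assumed benefit would require a 20% slowing, which is unlikely in endothelial cells at 200 nmol/L over one day. They should still be viable and migrating when imaged.

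With negligible proliferation and a straight scratch that remains open, the area covered is proportional to migration speed. Treated wounds should therefore close by about 40% × 1.25 = 50% at 24 hours, roughly 10 percentage points more than controls.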